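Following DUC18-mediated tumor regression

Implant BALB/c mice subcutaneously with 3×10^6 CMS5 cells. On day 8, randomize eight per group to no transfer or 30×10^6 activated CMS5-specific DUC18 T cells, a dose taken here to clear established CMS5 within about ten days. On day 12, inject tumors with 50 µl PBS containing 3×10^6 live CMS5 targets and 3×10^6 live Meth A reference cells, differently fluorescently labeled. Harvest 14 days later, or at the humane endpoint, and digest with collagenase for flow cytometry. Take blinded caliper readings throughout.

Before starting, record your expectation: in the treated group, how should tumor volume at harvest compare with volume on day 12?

The important detail is that the Meth A reference cells are alive and will remain in the mouse for 14 days. Meth A is itself a transplantable BALB/c sarcoma, and three million cells is an ample dose to establish a tumor. It serves as the reference precisely because DUC18 T cells do not recognize it.

In an overnight killing assay, these cells would have time for about one division and would add little bulk. Two weeks is long enough for them to form a mass on the rough scale of a centimeter across. The T cells should eliminate the original CMS5 and the added CMS5 targets by around day 18, but Meth A can keep growing at the same site. Bystander damage during rejection may slow it, although it is unlikely to remove so large an inoculum.

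The expectation to record is an initial shrinkage or plateau, followed by regrowth. By day 26, the treated tumors will probably be as large as on day 12 or larger, and composed mainly of Meth A. Some mice may reach the humane endpoint earlier. Calipers would misleadingly suggest treatment failure, and repeated division will have diluted the labels too far to identify the cells reliably.

To measure killing, harvest about 18 hours after injecting the labeled cells. Follow regression in a separate cohort that receives no intratumoral cells.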